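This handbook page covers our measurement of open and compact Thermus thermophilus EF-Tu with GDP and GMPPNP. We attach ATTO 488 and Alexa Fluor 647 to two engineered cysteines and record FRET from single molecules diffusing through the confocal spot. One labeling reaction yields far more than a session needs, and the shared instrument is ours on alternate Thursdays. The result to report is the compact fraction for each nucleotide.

Use protein that was labeled that week and has not been frozen since.

1. Label small amounts just before the booking and store them on ice, away from light. Freeze-thawing can add a false compact population at E = 0.9–1, and flash-freezing in 25% glycerol does not reliably prevent it.
2. Incubate 0.5–1 µM protein with 10 mM nucleotide for two hours at 37 °C, because unequilibrated GDP samples read too compact. Dilute to 50–100 pM with 1 mM nucleotide and 0.1 mg/mL BSA.
3. File replicate never-frozen histograms for both nucleotides, so that normal variation is known.
4. Run GDP first, because a mostly open sample exposes stray high FRET. Relabel if the fraction of doubly labeled molecules above 0.9 rises beyond normal variation. Cropping that region would lose real compact molecules.
5. Apply step 4 to every frozen reserve tube, because the problem strikes unpredictably.
6. Verify that GMPPNP increases the compact fraction, and obtain three or more measurements from two purifications to show reproducibility.

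The artifact is known only from practical experience, and no shelf life on ice is established. Rely on step 4 to judge each batch.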